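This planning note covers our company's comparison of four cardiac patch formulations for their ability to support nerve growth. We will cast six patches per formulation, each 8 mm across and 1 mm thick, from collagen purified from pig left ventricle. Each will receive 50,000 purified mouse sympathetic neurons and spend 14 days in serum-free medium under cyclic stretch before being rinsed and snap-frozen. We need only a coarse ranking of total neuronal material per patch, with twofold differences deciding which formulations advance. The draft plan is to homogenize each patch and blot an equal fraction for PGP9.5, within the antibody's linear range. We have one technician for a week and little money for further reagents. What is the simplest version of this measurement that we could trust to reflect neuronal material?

The blot will serve if the PGP9.5 band comes from the seeded neurons and is recovered comparably across formulations.

The most plausible competing source is the scaffold, since pig ventricle is innervated and antibodies to this conserved protein are likely to recognize the pig form. That would matter for minced or incompletely decellularized myocardium. These patches, however, use purified collagen, and PGP9.5 is a largely soluble cytoplasmic protein that is very unlikely to survive purification in amounts rivaling 50,000 neurons. Serum is absent, and purifying the neurons leaves little scope for other cells to contribute.

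Dead neurons could inflate the signal, but their soluble contents should largely disperse over 14 days and the final rinse. PGP9.5 per cell may vary somewhat, although modest variation is unlikely to overturn a twofold criterion. The band cannot separate cell bodies from neurites, but total neuronal material includes both.

A real difference could be hidden by saturation, which working in the linear range excludes. Normalizing to total protein would mislead because collagen dominates it, whereas loading an equal fraction directly gives signal per patch. Poor recovery is also unlikely to distort the ranking, since a small soluble protein extracts readily from a thoroughly homogenized patch only 1 mm thick.

The workload is four formulations times six patches, or 24 samples, which fits on two 15-well gels within the week.

The draft plan is therefore already the simplest trustworthy version. Homogenize each whole patch in the same volume, load equal fractions with three patches per formulation on each gel, and rank by PGP9.5 intensity relative to that gel's mean. Confidence is high that consistent twofold differences will reflect neuronal material, and no further reagents or assays are needed.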